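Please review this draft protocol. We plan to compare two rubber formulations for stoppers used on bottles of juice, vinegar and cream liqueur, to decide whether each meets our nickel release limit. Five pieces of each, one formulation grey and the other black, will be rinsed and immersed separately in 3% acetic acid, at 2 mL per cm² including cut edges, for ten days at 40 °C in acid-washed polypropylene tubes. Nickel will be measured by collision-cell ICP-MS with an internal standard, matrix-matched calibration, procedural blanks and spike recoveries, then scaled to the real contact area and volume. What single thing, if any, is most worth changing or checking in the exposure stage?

I need the exposure to be at least as demanding as each of the three products. Ten days at 40 °C is a conventional storage test, and full immersion is severe for a stopper. Cut edges may release more than moulded faces, but their area is counted and the error is probably conservative. Acid-washed tubes and blanks cover contamination, and nickel ions should stay dissolved in the acid.

Could the rubber exhaust that acid? The grey formulation might contain chalk. However, 3% acetic acid is about 0.5 M, so I have 1 mmol per cm², enough for 50 mg of calcium carbonate. Even a heavily filled rubber would have to be stripped to a depth of around a millimetre to consume it all, which seems unlikely in ten days.

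So I'm content for juice and vinegar. Cream liqueur brings alcohol and fat, and acetic acid is the worst case for it only if the nickel is present as salts, oxides or similar inorganic impurities. In rubber I can't assume that. Nickel dibutyldithiocarbamate is used as a protective additive in some formulations, and it is a neutral, lipophilic complex with very little solubility in water. Nickel in that form could largely stay in the rubber during an aqueous test yet migrate into a fatty, alcoholic drink. I don't know whether either formulation contains it, and colour won't tell me. Spike recoveries and careful ICP-MS cannot reveal nickel that never entered the liquid.

The risk that remains is a false pass for cream liqueur, so I'd change the choice of simulant by exposing parallel pieces to 50% ethanol, the usual stand-in for such drinks. I'd digest those extracts before measurement so that complexed nickel is counted, and require each formulation to meet the limit in both liquids.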